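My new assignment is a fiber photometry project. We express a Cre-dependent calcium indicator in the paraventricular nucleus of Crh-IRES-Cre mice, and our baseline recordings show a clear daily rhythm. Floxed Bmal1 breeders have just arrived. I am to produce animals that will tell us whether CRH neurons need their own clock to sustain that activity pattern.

It is tempting to reuse our one-copy genotype, since it turns on the indicator nicely. However, switching on a viral construct does not prove that both Bmal1 alleles are gone. Crh(Cre/+); Bmal1(fl/fl) mice keep BMAL1 in these neurons, so I could end up recording a working clock and calling it dispensable.

I will breed up to that genotype, intercross, and use the quarter of pups that are Crh(Cre/Cre), identified by testing for both wild-type and knock-in alleles. My worry about carrying two knock-in alleles is best answered by recording Crh(Cre/Cre); Bmal1(+/+) controls too. If they look abnormal, I will drop the homozygous design.

Support for this is thin and labs disagree, so implants must wait until I have co-stained CRH and BMAL1 in spare floxed mice with one and two copies. I want loss in CRH cells, with neighbors and the suprachiasmatic nucleus spared.

I will then record in constant darkness, since light could impose a rhythm, and examine each animal's peak times separately.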